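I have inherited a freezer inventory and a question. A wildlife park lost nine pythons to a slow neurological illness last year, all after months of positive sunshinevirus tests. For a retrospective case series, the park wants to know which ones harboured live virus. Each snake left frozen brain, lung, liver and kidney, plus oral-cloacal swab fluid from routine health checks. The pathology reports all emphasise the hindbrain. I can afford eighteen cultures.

My instinct is to thaw the brains, but months into infection, damaged brain seldom yields virus, while shedding continues. Those health checks let me choose among dates. I will run qPCR on every swab, including the oldest, and culture each snake's strongest after vortexing, clarifying and passing it through a 0.45 µm filter, with antibacterials and antifungals in the medium. Its second culture goes to pooled liver and kidney, homogenised and clarified. The evidence for this order is slim, so I will save the runner-up swabs to recheck any negatives.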